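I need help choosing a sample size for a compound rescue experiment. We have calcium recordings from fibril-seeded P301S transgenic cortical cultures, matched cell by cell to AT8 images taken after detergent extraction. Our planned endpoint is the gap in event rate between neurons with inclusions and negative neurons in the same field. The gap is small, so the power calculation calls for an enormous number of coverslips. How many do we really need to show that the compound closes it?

Re-estimate the gap before calculating anything. Extraction can conceal widespread AT8 staining induced by seeding, leaving affected neurons in your reference group. If a fraction f is equally impaired, the observed gap equals (1 − f) times the true gap. At f = 0.5, you would need roughly four times the sample at the same variance. A compound that helped both groups could also leave the gap unchanged.

This may not apply to your cultures, since the staining evidence is sparse and reports on activity conflict. Find out as follows.

1. Pilot AT8 and a neuronal marker on seeded and unseeded P301S cultures, permeabilising only after fixation in detergent-free 4% paraformaldehyde. If few neurons are negative, seed more lightly or stop earlier. If that fails, use an unseeded reference and make no claim about cell autonomy.
2. Record P301S and wild-type cultures, each with and without seeds.
3. If the pilot shows separation, keep that staining protocol and verify insoluble aggregates on extracted sister coverslips. If AT8 is high either way, as it can be with viral overexpression, score inclusions blind with MC1, pFTAA or extraction, omitting steps 5 and 6.
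4. Capture somata and neurites at a sensitive exposure and a lower one, both held constant across conditions.
5. Set provisional cutoffs for somatic intensity, neuritic intensity and puncta density at the 95th to 99th percentiles of identically processed unseeded P301S neurons.
6. With activity concealed, label neurons as inclusion-bearing, early-pathology (above baseline without inclusions) or apparently unaffected (at baseline in the soma and all traceable processes).
7. Compare classes within coverslips, test other cutoffs and, after a successful pilot, relate event rate to continuous AT8 burden.

Keep negative neighbours as the reference only if they function like unseeded P301S neurons. Otherwise, missed pathology or network effects may be involved, and rescue should be measured towards the unseeded level. Calculate your sample size from that revised effect and its variation between independent preparations.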